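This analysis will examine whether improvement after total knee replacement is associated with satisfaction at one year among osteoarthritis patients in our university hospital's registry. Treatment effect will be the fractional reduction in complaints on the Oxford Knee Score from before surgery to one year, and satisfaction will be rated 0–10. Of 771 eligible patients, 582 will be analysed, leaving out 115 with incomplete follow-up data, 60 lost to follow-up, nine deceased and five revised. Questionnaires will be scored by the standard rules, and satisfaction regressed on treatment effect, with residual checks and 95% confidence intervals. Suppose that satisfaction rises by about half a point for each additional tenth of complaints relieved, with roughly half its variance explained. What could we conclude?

If this result proved wrong despite clean residuals, I would look first at the 189 excluded patients, whom those checks cannot see. Those analysed might be younger or healthier, but that would mainly shift average improvement and satisfaction. To erase the slope, the missing quarter would need a strongly opposite relationship, with people becoming less satisfied as their knees improved. That seems implausible. The five revised patients probably had both poor relief and low satisfaction, which would fit the trend, and they are too few to matter much. I would compare baseline characteristics to describe whom the estimate covers.

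I also wonder about both measures being self-reported at one year. Mood or general outlook could colour both and strengthen the correlation somewhat, but it is unlikely to account for half the variance when relief of pain and disability is the very purpose of the operation.

I would conclude that, among patients followed for a year without revision, greater proportional relief is strongly associated with greater satisfaction, at about half a point per tenth of complaints relieved, with a correlation near 0.7. The remaining variance leaves room for expectations, other health problems and measurement error, and the slope describes an association rather than an exact causal effect.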